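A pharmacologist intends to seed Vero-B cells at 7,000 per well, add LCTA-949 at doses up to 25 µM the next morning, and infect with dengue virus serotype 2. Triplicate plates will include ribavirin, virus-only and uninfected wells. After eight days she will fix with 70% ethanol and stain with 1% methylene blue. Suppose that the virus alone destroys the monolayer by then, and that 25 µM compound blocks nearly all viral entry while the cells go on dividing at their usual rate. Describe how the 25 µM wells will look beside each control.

Let's begin with what the stain reports. Ethanol fixes whatever is still attached, and methylene blue colours that material, so after rinsing we see blue where cells remain and nearly clear plastic where they have died and detached. Uninfected Vero cells seeded at 7,000 per well will be confluent well before day eight.

We should ask whether the compound could look antiviral simply by poisoning the cells. That can mislead when we measure virus yield, because sick cells make less virus. Here, though, protection requires a surviving monolayer, so substantial toxicity would give us thin, pale wells. We are also told that the cells divide at their usual rate at 25 µM, which excludes toxicity on the scale needed to explain the result.

Then we have the word "nearly". Could the few virions that enter start an infection that catches up over eight days? The compound stays in the wells, so their progeny face the same entry block in every round while the uninfected cells keep multiplying. To strip the monolayer, we would need a substantially leaky block or a loss of drug activity, and nothing given suggests either. A few small damaged patches are the most we would reasonably expect.

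So the 25 µM wells should be evenly deep blue, with a confluent sheet of normal-looking cells, much the same as the uninfected wells. Beside them, the virus-only wells will be almost clear, with scattered stained remnants. Ribavirin wells should also be blue at a protective dose, although they may be somewhat paler because ribavirin can slow cell growth or protect incompletely. We should expect the 25 µM wells to look at least as well preserved as those.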